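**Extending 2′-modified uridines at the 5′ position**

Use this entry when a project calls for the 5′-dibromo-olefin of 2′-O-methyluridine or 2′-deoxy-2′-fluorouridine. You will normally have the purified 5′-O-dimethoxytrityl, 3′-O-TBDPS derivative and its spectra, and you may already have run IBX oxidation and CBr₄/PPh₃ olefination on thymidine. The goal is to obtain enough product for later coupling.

1. Protect N3 first, using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine at room temperature for 3–4 hours. Unlike thymidine, these uridines otherwise tend to end as intractable polar material, possibly because uracil attacks the aldehyde.
2. Detritylate only afterward, because an exposed 5′-hydroxyl would also be benzoylated.
3. Verify that the imide NH signal has disappeared, since heating will not rescue the polar product later.
4. Oxidize and olefinate, starting with twice as many moles of alcohol as you need of product, because nearly half is lost.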